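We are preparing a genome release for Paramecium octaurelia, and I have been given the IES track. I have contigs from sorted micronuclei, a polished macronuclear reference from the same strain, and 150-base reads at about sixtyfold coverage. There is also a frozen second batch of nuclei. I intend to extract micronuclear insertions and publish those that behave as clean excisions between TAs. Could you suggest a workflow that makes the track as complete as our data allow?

Use your clean excisions as a starting set, and reserve time for the candidates that fail. When only a handful of macronuclear bases separate two IESs, alignment software fuses them into one gap. Simulating one excision across it strips out those bases and one retained TA. The result disagrees with your reference, and you lose two genuine annotations at once.

First, realign each insertion, slide the gap through its equivalent positions, and sort the candidates into passed and pending.

Second, make an independent map of reference positions where micronuclear alignments break off in excess. Ignore TA while calling them. A good map can still show TA at about 99% of positions.

Third, overlay the two. Give each position lacking a passed call its pending insertion, or reassemble it from nearby reads.

Fourth, and most importantly, try two excisions at every pending locus. Identify a pair of nearby TAs in the reference and find that pair, with identical bases between them, within the micronuclear segment. Include one-base spacers, and stop at the shortest separation your aligner consistently resolves.

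Fifth, write two features only if both are bounded by TAs, both are as long as your smallest trusted IESs (around 26 bp including one TA), and excising both returns the reference exactly. Together they must account for the entire net length difference. Tag loci that permit competing divisions.

Sixth, insist on read support through the spacer and both outside junctions, because high AT content makes coincidental matches easy. Use your frozen batch to amplify and sequence a selection of sites where the two maps disagreed. That check matters because the splitting rule rests on structure and has not been formally evaluated.

The correction will probably be modest, on the order of a few percent. In the release notes, report recovery of any cloned IESs, explain that these may not represent pairs, and state that nested elements require additional evidence, such as excision intermediates.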